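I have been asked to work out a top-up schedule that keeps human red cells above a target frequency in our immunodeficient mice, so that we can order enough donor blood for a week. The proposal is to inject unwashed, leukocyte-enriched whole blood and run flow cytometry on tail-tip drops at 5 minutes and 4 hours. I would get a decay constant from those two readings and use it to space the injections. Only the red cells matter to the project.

My whole order would rest on the ratio of two readings, so I need to know what lies between them. In NSG mice given this kind of blood, the human red cell frequency can go up for 2–4 hours. I should treat that as a risk whichever immunodeficient strain we use. Two similar readings could then look like almost no clearance, and I would space the injections too widely. Perhaps cells come back from sequestration, or perhaps the first drop undercounts them. I cannot build a correction on either guess.

First, I will ask for leukoreduced packed red cells, which is the change that matters most. They fall without rebound in NSG hosts, and we have no use for platelets or leukocytes. A workable starting dose is 7.58 × 10^8 cells in 200 µl.

Second, I will check the shape in 3–5 of our mice at 2, 5, 30, 120 and 240 minutes, looking outside the single-cell gate too. I will add a next-day bleed for scheduling. If values go up after 5 minutes, I will need a tracer and another sampling site before fitting anything.

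Third, I will divide each reading by the same mouse's 2-minute reading and label it relative survival. Even packed cells are partly gone by 5 minutes, so I must not equate that bleed with the injected dose. Raw frequencies go in the adjacent column.

Fourth, I will take the interval from those raw frequencies, since our target is itself a raw frequency. I cannot simply rescale for a cheaper dose, because half as many cells can give less than a quarter of the early frequency.

I will schedule the first top-up for the last sampled time at which every mouse is above target, base the provisional order on that interval, and confirm it with a bleed before the following top-up.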